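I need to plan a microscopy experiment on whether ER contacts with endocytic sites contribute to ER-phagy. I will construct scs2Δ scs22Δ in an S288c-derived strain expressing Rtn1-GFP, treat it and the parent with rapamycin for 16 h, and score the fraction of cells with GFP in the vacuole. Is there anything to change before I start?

Survival becomes an obstacle in this pathway with newly made end3Δ, where dead cells prevent analysis after overnight rapamycin. Other severe actin-patch defects seem to behave similarly, on informal evidence. When cells die like that, acute depletion and Atg40-Atg11 colocalization at 3 h are the way forward.

My strain is scs2Δ scs22Δ, though, a milder contact-site mutant that remains assayable at 16 h. Shortening the experiment would give up the delivery measurement for no benefit.

I'll verify both deletions, grow mutant and parent to log phase, and image untreated samples. Then I'll add 200 ng/mL rapamycin, wait 16 h, and image with identical settings and a vacuole marker. I'll score coded images from independent cultures and run a bulk autophagy reporter in parallel. I expect less vacuolar Rtn1-GFP with normal bulk autophagy, which would implicate the contact-site pathway in ER-phagy. The overnight protocol stays as written.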